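Dear colleague,

A lizard carrying two blood parasites can give one perfectly clean sequence trace. Primers intended for Hepatozoon favour its relative Schellackia, whose product takes over the reaction, and the animal is scored as singly infected.

Bacterial genomes assembled from short, unpaired reads likewise lose transfer RNA genes, because their repeated clusters break the assembly regardless of depth. By different routes, both methods consistently miss certain sequences.

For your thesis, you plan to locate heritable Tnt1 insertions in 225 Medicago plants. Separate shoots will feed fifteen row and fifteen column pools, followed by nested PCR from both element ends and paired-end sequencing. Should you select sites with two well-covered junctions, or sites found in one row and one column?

The first choice assumes that everything present gets recovered, which is unsafe whenever diverse sequences share one procedure. An awkward junction could vanish like the parasite or the gene cluster, taking a good mutant off your list. Maize Mutator junctions do vary enormously, even within an insertion, probably through differences in repeat and flank. For Tnt1, that remains a suspicion.

Take the second choice. Maize insertions behave reproducibly across pools, and your separate shoots should keep somatic events on one axis. Merge the ends, normalise pool totals, and accept either junction above background in exactly one row and column, whatever its abundance. Then measure end bias among those calls, see whether row and column counts correlate, and test one-ended examples in progeny.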